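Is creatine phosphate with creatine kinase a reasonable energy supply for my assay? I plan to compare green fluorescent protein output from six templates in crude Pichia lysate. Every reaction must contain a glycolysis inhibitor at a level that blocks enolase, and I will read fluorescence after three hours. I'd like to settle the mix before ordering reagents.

Yes, it is. Ordinarily, choosing creatine phosphate for crude Pichia lysate means getting about half the yield available from fructose-1,6-bisphosphate, even though creatine phosphate is the winner in gel-filtered lysate.

Your enolase inhibitor decides the matter, though. Fructose-1,6-bisphosphate relies on glycolysis to regenerate ATP, and you are blocking that pathway downstream of where it enters. Creatine kinase transfers phosphate directly from creatine phosphate to ADP, with no need for glycolysis. Keep the inhibitor level equal across wells, include no-template controls, and order creatine phosphate and creatine kinase as planned.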